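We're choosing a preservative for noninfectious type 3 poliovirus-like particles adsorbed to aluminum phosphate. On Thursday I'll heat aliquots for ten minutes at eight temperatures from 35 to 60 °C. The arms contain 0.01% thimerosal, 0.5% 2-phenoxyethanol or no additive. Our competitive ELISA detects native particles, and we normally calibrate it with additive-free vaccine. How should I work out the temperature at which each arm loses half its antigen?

Before heating anything, reserve a 4 °C portion of every arm to serve as that arm's reference. Your usual calibrator could flatter the thimerosal arm. This preservative remains after the adjuvant is spun out and can weaken peak signal and reshape the curve, perhaps by attacking the plate coating or antibody. Weak signal then passes for native particles.

On Thursday, put references and heated aliquots through identical dilutions. Run all arms together, since half-loss temperatures can wander a few degrees between days.

Give each reference an independent four-parameter logistic fit. Within its arm, reuse its slope and both plateaus, and verify that the heated points follow them. From the fitted midpoints, compute 100 × EC50 of the reference/EC50 of the aliquot. Plot this against temperature and interpolate at 50%.

Thimerosal may still lower that temperature by several degrees, reflecting real destabilization. However, matching hides any damage done as soon as it is added. Compare the unheated arms as well, and include particle-free placebo dilutions to help distinguish such damage from assay interference.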